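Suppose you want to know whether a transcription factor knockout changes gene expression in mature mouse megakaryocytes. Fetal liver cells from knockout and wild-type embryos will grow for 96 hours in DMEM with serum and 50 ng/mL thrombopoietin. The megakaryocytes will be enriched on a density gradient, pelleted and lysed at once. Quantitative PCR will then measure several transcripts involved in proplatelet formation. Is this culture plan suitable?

Expression data of this kind arise from the RNA that cells contain at the moment of lysis. The RNA is copied into cDNA, amplified and normalized to reference genes, so the measurement reflects only what the cells experienced up to harvest.

The medium deserves a second look when mature mouse megakaryocytes go back into culture for a day to extend proplatelets. In some cultures at least, fewer do so with serum than without it. Laboratories differ in whether they see this, so anyone running that assay should try both media on a split preparation, counting proplatelet-bearing and live cells, before changing over.

Here, however, the cells go straight from the gradient into lysis buffer. Although the transcripts concern proplatelets, there is no further culture period in which removing serum could help. The preceding 96 hours are for maturation, which is done in serum in either case.

Mature both genotypes in the planned medium, enrich them identically, and lyse them immediately.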